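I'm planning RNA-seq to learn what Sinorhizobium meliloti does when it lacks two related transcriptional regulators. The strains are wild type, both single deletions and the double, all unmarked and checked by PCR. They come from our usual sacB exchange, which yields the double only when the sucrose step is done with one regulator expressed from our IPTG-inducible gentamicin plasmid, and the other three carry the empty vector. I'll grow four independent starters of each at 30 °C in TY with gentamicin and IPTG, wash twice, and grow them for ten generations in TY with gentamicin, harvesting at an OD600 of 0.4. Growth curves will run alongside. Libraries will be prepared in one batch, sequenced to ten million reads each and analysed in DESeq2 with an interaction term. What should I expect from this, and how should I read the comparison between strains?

As planned, your double still contains a regulator gene, and leaky expression could make it resemble a single mutant and shrink the interaction. Before accepting that, I would ask what the construction history really establishes. It shows that the plasmid helps you recover the deletion during sucrose selection. The pair might be essential, but skewed recombination or a small growth penalty could give the same outcome with a viable mutant.

I would therefore try curing the double first. Dilute independent cultures 1:1,000 daily in TY without gentamicin or IPTG, and replica plate to find sensitive colonies. Check by PCR that both genes are entirely absent, and compare genome sequences with the parent's, since a suppressor acquired during construction would be shared by every clone.

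If the cured strain passes, profile it beside plasmid-free wild type and singles, without antibiotic or inducer, and read the interaction as non-additive effects of true deletions, bearing the growth curves in mind. Depletion is the fallback if no healthy, unsuppressed clone can be recovered.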